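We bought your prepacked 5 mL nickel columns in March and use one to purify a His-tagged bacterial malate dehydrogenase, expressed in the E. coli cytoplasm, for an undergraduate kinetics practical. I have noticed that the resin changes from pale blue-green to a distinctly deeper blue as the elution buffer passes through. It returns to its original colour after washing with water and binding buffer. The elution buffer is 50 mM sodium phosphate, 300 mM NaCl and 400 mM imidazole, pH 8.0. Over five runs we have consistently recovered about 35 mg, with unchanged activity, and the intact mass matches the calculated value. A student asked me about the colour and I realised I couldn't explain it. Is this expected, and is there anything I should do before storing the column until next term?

Yes, this is expected, and your results show that the column is working well. Imidazole binds to the immobilised nickel, replacing coordinated water and the His tag. This changes the spacing of nickel's d-orbital energy levels, and therefore the light it absorbs, giving a deeper blue. Washing removes the imidazole and reverses the change, so your students are watching ligand exchange.

For storage, wash with 25 mL of water, then 25 mL of 20% ethanol to prevent microbial growth. Using water first avoids precipitating buffer salts. Cap both ends tightly and keep the column at 4°C, without letting it dry out or freeze. There is no need to strip or recharge it. Next term, run through 25 mL of water and 25 to 50 mL of binding buffer before loading.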